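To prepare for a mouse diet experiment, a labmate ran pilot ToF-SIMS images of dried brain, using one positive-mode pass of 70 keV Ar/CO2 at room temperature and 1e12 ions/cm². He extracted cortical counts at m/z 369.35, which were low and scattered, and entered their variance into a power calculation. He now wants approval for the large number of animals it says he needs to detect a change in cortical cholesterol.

Hold the animal order, because counting noise may be inflating that variance. Ar/CO2 causes little fragmentation but can barely register grey-matter cholesterol. Harsher 40 keV C60 generally gives more signal, although C60's cortical performance differs among labs. He should repeat the pilot on leftover sections, starting with water clusters at 0.20 eV/u for their better ionisation. Evidence for the ranking is limited, so he should compare beams at equal dose, averaging counts/(dose × area) across about five cortical and five callosal areas. He should then recalculate animal numbers from the between-mouse variance obtained with the chosen beam.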